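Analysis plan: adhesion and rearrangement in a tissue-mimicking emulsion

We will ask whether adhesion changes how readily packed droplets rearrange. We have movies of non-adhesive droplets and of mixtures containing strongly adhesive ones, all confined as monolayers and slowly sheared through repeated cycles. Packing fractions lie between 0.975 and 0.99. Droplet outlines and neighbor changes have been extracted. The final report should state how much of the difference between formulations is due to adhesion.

Contacts in dense, confined emulsions can collapse while their flat part is still about one junction width long, with no adhesion at all. Using touching junctions as the baseline could therefore credit adhesion with something ordinary droplets also do. Our baseline will be the measured non-adhesive threshold.

1. For each formulation, we will follow flat length, junction width and junction center separation through many exchanges. The separation at the start of fast collapse will define ℓ.
2. Because evidence for early collapse is limited to one system, we will test this onset at additional frame rates and shear rates.
3. We will measure equatorial packing fraction φ and droplets per area ρ in every movie. Mixtures can compact over cycles, and packing may influence yielding more than adhesion does.
4. We will compare α = ℓ√(ρ/(1−φ)) between formulations at matched φ. Exceeding the classical 2.0, even twofold, will not by itself count as an adhesion effect.

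We will rely on imaging, since the expected cutoffs exceed ℓ√ρ ≈ 0.3, where polydisperse vertex simulations become unreliable.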